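A biochemist naturally assumes that protein is safe overnight in the cold room. Concentrated oxyhaemoglobin without a reducing agent, however, can lose detectable binding to a partner by morning, probably because it produces oxidants that attack its own surface.

An RNA worker may place similar faith in detergent and protease. Yet worms warmed in that mixture can yield broken RNA, probably cut before their nucleases succumb. In each case, a seemingly protective condition leaves time for further reaction.

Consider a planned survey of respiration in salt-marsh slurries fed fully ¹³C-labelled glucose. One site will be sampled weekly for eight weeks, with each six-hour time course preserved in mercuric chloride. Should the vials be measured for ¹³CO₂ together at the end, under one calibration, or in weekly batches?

Mercury is the trusted protection here, while microbes and unused glucose are the reactants. Even about 4 mM can fail to halt metabolism in seagrass sediment, so marsh sediment is suspect too. The first sites would wait longest and could gain the most ¹³CO₂, making storage look like geography.

Weekly batches are better, though they still involve a wait. Check it by adding label to poisoned slurry water and comparing fresh with week-old vials, which should agree. During the survey, freeze 2 ml unpoisoned at every time point, including zero, and measure the labelled glucose left. Reject and report any vial holding more excess ¹³C than six times the glucose lost, after allowing for measurement error.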